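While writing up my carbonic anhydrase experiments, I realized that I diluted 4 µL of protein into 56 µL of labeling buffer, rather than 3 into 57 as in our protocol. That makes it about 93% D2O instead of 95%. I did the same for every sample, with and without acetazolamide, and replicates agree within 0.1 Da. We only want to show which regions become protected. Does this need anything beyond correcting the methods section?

No, correcting the methods is essentially all it needs. Both states saw the same D2O fraction, so the comparison is valid and there is no reason to repeat anything. Going from 95% to 93.3% lowers uptake by just under 2% of its value, so a 1 Da difference becomes about 0.98 Da. That shift is well within your replicate agreement and won't change which regions appear protected.

You could write, "Labeling was initiated by diluting 4 µL of protein into 56 µL of deuterated buffer, giving approximately 93% D2O." Use the same figure in your HDX summary table, and update any protein or acetazolamide concentrations quoted for the labeling reaction.

If you entered 95% in your analysis software to calculate percent uptake, change it and re-export those plots. Uncorrected uptake differences in daltons stay exactly as they are, so you can carry on with the write-up.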